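Questionnaires for the extra-hand illusion are meant to measure what people feel when their visible hand and a rubber one are brushed together. A wrong-sided rubber hand weakens ownership but leaves the doubled touch strong, so averaging the two ratings can bury the effect. Any combined score can understate a change confined to one ingredient.

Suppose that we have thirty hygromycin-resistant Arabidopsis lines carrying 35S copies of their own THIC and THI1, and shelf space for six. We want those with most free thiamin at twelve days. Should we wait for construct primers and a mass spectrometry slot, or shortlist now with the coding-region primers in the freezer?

Wait, because the freezer primers also yield a combined score. Transgenic RNA corresponds to ownership and native RNA to touch, except that native RNA can actually move the other way. Productive lines could therefore rank as failures.

With both transgenes present, totals can resemble wild type while free thiamin is over tenfold higher. Repression of the native copies is the likely explanation, even for THI1, which has no riboswitch. Total vitamin B1 also understates the rise, since about 90% is normally thiamin pyrophosphate.

1. Take RNA and metabolites from the same plates at a fixed hour.
2. Assay a transcribed region unique to each transgene, confirming that wild type is blank.
3. Quantify free thiamin, monophosphate and pyrophosphate individually by LC–MS/MS.
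4. Keep the six expressing lines with most free thiamin, whatever their transcript totals.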